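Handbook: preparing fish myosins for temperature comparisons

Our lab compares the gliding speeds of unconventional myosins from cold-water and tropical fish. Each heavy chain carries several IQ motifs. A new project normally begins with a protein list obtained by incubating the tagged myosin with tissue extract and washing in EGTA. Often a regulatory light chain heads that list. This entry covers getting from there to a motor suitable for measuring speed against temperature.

Assigning every motif to the listed chain could produce a sluggish motor whose defect you mistake for thermal adaptation. Washes preserve the tightest interaction. They can remove all detectable calmodulin in EGTA, even if the active motor carries mostly calmodulin under those conditions. Give step 3 the most care.

1. Pair a 1 mM EGTA pulldown with a 1 mM calcium pulldown, controlling both with bait lacking the IQ motifs. Calcium may reveal calmodulin. Pursue candidates from either buffer, and include calmodulin even if both miss it.

2. Express the heavy chain with calmodulin and the enriched chain. Keep free calmodulin present while purifying, since columns also wash it away.

3. Titrate the chains individually and together in EGTA gliding assays, taking calmodulin from 0 to about 10 µM. Fit v = v0 + (vmax − v0)C/(EC50 + C), where C is added concentration, v0 is unsupplemented speed, vmax is the plateau and EC50 gives half the gain. Rescue suggests empty sites. If extra regulatory chain undercuts calmodulin's rescue, it is probably competing, so provide it solely by coexpression and assay in saturating calmodulin. Omit supplements if the motor is fully occupied and additions do nothing. Good recovery in calcium is no reason to assay in calcium, which can slow motors.

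4. Coexpress each motif, fused to a soluble carrier, with each candidate. Stoichiometric copurification locates a tight site. Failure is inconclusive because lone motifs may bind badly.

5. Pellet the motor with actin to remove free chains, then determine their ratio against purified standards of each. Avoid albumin calibration of the heavy chain, which can distort counts. Get the total from complex mass, using gentle crosslinking in a glycerol gradient and then size exclusion with multiangle light scattering. Both measurements are needed because the chains weigh about the same.

6. Confirm that recruitment in cells requires the IQ motifs, since full speed does not prove native composition.

The evidence for this pattern is narrow, so repeat these checks for each myosin and tissue.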